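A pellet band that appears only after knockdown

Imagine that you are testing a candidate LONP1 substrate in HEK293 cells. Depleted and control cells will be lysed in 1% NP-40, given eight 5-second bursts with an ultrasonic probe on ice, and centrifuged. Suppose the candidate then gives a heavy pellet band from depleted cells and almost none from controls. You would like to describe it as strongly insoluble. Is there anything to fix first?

Nothing needs fixing, because that pattern supports the description.

The pellet to distrust is one from a mild extract that has never been sonicated. After LONP1 depletion in human cells, COX2 sediments from such Triton X-100 or dodecyl maltoside extracts, yet sonication lowers the amount recovered in the pellet. CLPX and TID1 stay insoluble through sonication. Gentle lysis alone cannot tell you which way a candidate behaves.

Your lysates, however, are sonicated in detergent before they reach the centrifuge. Any excess in the knockdown pellet has already withstood the treatment that makes the distinction. Finish the measurement in the normal way.

1. Spin depleted and control lysates together at 4°C, so that they experience the same force for the same time. Save the supernatants.
2. Rinse the pellets with two changes of PBS to remove trapped lysate.
3. Bring each pellet back to its starting lysate volume in 8 M urea containing 1% SDS, and allow an hour for it to dissolve.
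4. Run equal volumes of pellet and supernatant, with both conditions on one blot, and probe for the candidate.
5. Divide the pellet signal by the sum of the pellet and supernatant signals. Subtract the control value from the knockdown value to obtain the excess.
6. Present overall abundance as its own measurement, since losing LONP1 can alter how much of a protein is present as well as where it partitions.

There is no need to repeat the experiment in a gentler extract to justify the claim. With a clear excess over control in these pellets, write that the candidate becomes strongly insoluble after LONP1 depletion, consistent with aggregation.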